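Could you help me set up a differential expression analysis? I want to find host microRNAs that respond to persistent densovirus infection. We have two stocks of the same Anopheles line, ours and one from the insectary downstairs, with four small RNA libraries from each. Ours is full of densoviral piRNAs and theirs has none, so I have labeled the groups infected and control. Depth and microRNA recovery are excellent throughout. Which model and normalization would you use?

Small RNA libraries capture what cells process, and a densovirus-infected stock can yield no viral reads while its sister stock yields many. Your control's status is therefore undetermined, and you could be comparing two infected groups. Nobody knows how common this is, so check before modeling.

Run RT-PCR on random-primed cDNA from both stocks, using two viral amplicons, a host gene, and positive, water and no-reverse-transcriptase controls. Relabel the groups from those results. If theirs is confirmed positive, find a control that tests negative, because no normalization can supply a missing uninfected group.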